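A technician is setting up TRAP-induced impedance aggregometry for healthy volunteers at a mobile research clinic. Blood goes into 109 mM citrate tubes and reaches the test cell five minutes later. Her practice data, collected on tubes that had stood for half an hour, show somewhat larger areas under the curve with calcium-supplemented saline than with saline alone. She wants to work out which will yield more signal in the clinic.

Write each reading as its rested value multiplied by a factor for sample age. Let R be the rested response with 3 mM CaCl₂; plain saline then gives roughly 0.9R. At five minutes, the factor is about 0.7 with calcium but about 1 without it. Therefore calcium yields 0.7 × R, while saline yields 1 × 0.9R, reversing the practice ranking. She should use plain 154 mM NaCl at five minutes and calcium at 30–120 minutes. These factors rest on limited evidence, so she should verify them with both diluents on split samples at five and 30 minutes.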